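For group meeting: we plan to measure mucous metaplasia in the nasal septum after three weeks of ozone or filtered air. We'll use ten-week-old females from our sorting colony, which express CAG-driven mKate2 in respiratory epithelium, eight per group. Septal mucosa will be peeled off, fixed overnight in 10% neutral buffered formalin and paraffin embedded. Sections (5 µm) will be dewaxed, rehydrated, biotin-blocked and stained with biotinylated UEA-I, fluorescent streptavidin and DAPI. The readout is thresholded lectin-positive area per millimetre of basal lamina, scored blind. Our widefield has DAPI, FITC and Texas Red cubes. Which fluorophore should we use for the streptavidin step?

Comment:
With DAPI taking one cube, our choice is between green and red. Formalin-fixed paraffin sections usually have more autofluorescence in green, which would ordinarily push us towards Texas Red or Alexa Fluor 594. But these mice express mKate2 in the epithelium we are scoring, and its excitation near 588 nm and emission near 633 nm suit the Texas Red cube well.

Would processing get rid of it? Dehydration and hot wax often quench fluorescent proteins, but the loss varies by protein and need not be complete. Formalin holds the protein in place, CAG drives strong expression, and our protocol rehydrates the sections without any heated antigen retrieval. Residual red fluorescence is therefore a real risk. It would also be more than a constant offset, because ozone can thicken the epithelium and change its cell composition. More reporter-positive cytoplasm per millimetre of basal lamina could then pass our threshold as extra mucus, and blind scoring would not protect us.

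Against that, how troublesome is green background? Much of it comes from red cells and connective tissue beneath the basal lamina, which lie outside the area we measure. Injured epithelium may develop some autofluorescent inclusions, but densely packed mucin labelled through biotin and streptavidin should be considerably brighter. Although mKate2 can have a minor green-emitting fraction, it should be faint beside the lectin signal. Endogenous biotin would affect either colour equally, and we already block it, so it has no bearing on the choice.

We will use streptavidin conjugated to Alexa Fluor 488 and image through the FITC cube, since it resists bleaching better than fluorescein and will hold a threshold more consistently. We cannot say how much mKate2 will survive embedding, but we are fairly sure green is the safer channel, and choosing it costs nothing extra. Our one precaution is to include lectin-omitted sections from both ozone and air animals in the staining run, and set a single threshold above their epithelial background.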